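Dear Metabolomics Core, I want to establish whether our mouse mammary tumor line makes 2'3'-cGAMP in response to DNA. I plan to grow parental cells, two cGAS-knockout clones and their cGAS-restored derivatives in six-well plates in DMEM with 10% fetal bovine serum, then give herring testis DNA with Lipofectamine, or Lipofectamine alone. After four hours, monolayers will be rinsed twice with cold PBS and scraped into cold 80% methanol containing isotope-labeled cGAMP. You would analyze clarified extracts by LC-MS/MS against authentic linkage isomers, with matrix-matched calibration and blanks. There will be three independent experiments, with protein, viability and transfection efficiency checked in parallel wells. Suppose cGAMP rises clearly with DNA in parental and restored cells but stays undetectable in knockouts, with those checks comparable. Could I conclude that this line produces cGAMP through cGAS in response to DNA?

The first question is whether one well supplies enough cGAMP to measure. As a rough estimate, a million cells contain one or two microliters of cytoplasm, so an intracellular concentration of 10 to 1,000 nM would provide tens to thousands of femtomoles. A sensitive LC-MS/MS method detects roughly a few femtomoles per injection. A weak response could approach that limit, but this would complicate a negative result rather than the clear rise described.

Production also competes with removal. Transfected DNA reaches the cytosol within roughly an hour or two, and cGAS begins synthesis within minutes of binding it, so four hours allows accumulation. Mammary tumor cells can export cGAMP, and ENPP1 on their surfaces or in serum can destroy it. Those losses, along with rinsing, would reduce the recovered amount without creating a DNA-dependent increase. Cold methanol quickly stops enzyme activity, making synthesis after harvest unlikely, while the labeled standard corrects for subsequent losses and ion suppression.

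Misidentification deserves consideration because other linkage isomers share the same mass, and micrograms of added DNA greatly outweigh the analyte. However, authentic standards allow the isomers to be distinguished by retention and fragmentation. Any contaminant or breakdown product from the DNA should also appear in equally transfected knockouts. Lipofectamine alone accounts for lipid-induced stress, while comparable viability and delivery argue against the knockouts simply dying or receiving less DNA. Restoration in two clones makes an unrelated clonal defect implausible. Restored cells might overexpress cGAS, but the parental response shows that the native amount suffices.

None of these risks seriously threatens the interpretation, so the experiment should go ahead as planned. Given the stated outcome, it can be concluded with high confidence that this line produces 2'3'-cGAMP through cGAS in response to transfected DNA.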